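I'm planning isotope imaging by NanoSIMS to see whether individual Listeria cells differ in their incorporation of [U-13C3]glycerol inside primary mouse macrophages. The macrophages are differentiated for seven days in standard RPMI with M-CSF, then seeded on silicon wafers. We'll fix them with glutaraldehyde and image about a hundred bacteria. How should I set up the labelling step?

Each bacterium's signal will depend on two things: what it consumes, and what its host lets through. A cell with ready access to its main energy source may let through very little of another. An image meant to show bacterial appetite can then end up showing the host's feeding habits.

Your macrophages control access to the glycerol, and standard RPMI supplies them with 11 mM glucose. If you label in that medium, you might score most bacteria as non-users when the tracer hadn't reached them.

This is a known trap in Listeria-infected J774A.1 cells, where glucose at only 2.5 mM can leave host and bacterial amino acids without any label from glycerol, although the cultures look fine. Reduced uptake is probably responsible. Whether primary macrophages behave likewise needs testing before you book the instrument.

Differentiate them with glucose as usual. At infection, wash and move them into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, and fix after about six hours, because extended deprivation is likely to harm them. Prepare matching cultures with tracer plus glucose, and compare viability, bacterial counts and, by GC-MS, enrichment in host and bacterial protein. If glucose suppresses the signal, use the short glucose-free incubation for all your wafers.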